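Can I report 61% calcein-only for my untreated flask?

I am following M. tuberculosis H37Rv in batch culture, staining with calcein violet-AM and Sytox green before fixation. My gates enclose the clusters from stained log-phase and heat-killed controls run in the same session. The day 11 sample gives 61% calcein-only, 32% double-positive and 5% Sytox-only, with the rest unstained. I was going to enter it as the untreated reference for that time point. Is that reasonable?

Yes, enter it as measured. A figure near 60% calls for troubleshooting when it comes from exponentially growing cells, which should be about 90–95% calcein-only. In that setting, people tend to excuse it as poor dye entry or fixation damage, when they should check whether a Sytox boundary taken from unstained cells is cutting through the live cluster.

Your sample is from day 11, however. By that age, roughly 60% is what an untreated culture is expected to give. Ageing moves cells mainly into the double-positive region and leaves Sytox-only near 5%, which is your pattern. Your boundaries already follow stained controls, so there is no reason to widen them or change the fixative.

Report all four fractions with the culture's age, and compare any day 11 treatments against this flask. Give other sampling days their own untreated references. Keep the label "calcein-only", since colony counts can stay high at this stage and the other 39% are not necessarily dead. The pace of ageing may differ between media, so plate an aliquot if you also need culturable numbers.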